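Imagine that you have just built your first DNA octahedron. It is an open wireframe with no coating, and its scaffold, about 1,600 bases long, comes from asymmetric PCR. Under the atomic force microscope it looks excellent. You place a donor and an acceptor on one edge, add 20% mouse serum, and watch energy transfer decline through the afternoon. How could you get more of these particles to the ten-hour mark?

You can build protection into the scaffold. Supply α-thio-dNTPs during PCR, and the polymerase installs phosphorothioate linkages that resist nucleases.

Now, you will want to add as much as the enzyme accepts. But a scaffold must also fold, and folding fails first. At 35% substitution, unfolded strands appear. At 50%, you still get a respectable PCR band, yet the particles are malformed and easily digested. Piling on staples is no remedy.

The best survival comes at only about 15–20%. Start with 160 µM normal and 40 µM thio nucleotide for each of the four bases, anneal as usual, and inspect the particles beside an unmodified control. Expect about half to last ten hours, instead of a quarter.

To measure that, include donor-only particles and calculate E = 1 − I_DA/I_D from the donor intensities with and without acceptor. Finish with DNase. The intact fraction is (E − E_digested)/(E_initial − E_digested).

This optimum rests on one geometry, so try 0, 10, 15, 20 and 35% in one serum lot. Let folding and survival decide.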